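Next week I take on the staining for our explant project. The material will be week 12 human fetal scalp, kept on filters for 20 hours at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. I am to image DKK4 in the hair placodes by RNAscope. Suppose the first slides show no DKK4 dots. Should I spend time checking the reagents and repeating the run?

Yes, I should. I'd expect an empty DKK4 channel from uncultured human fetal skin, where placodes sit below in situ detection and further tinkering with a validated probe wastes sections. But these pieces will have spent 20 hours in WNT3A and RSPO2, and week 12 scalp stains clearly after that treatment. A blank would point to a fault in my experiment, so normal troubleshooting applies.

I'll begin with the housekeeping control probe. If that is weak too, I'll look at RNA preservation, fixation, protease treatment and the detection reagents. If it is fine, I'll use EDAR to make sure the sections pass through placodes, then confirm that the DKK4 probe is the human one, is in date and is being developed in the right channel. After that I'll turn to the culture and check tissue health, the dilutions and how the two proteins were stored.

I'll keep spare sections and fresh aliquots ready. If the slides are blank, I'll correct whichever step is at fault and run them again.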